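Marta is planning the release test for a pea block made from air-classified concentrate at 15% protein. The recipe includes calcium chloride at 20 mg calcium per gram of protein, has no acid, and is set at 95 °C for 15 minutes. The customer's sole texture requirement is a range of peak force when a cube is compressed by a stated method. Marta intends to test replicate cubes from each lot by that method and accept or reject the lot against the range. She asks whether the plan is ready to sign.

The plan is sound. With this recipe, a reviewer should remember that calcium chloride lowers the compression hardness of unacidified, heat-set pea concentrate gels without clearly changing their small-strain storage modulus, G′. That causes trouble when someone takes a lower peak force to mean a less stiff gel, a claim that needs its own rheometer measurement.

Marta is making no such claim. Her customer specifies how firm the finished block must be under compression, and hardness is exactly that property. Whatever causes calcium to soften the block, the customer's test will register the softening just as hers does. A cube below the range would be out of specification even with an unchanged G′, so rheometry and photographs of cut faces could not alter the release decision.

She should cut the cubes to the stated size, use the customer's temperature, speed and compression distance, and record peak force for each replicate. The certificate should list the result as compression hardness. Sign the plan and release the lots that meet the range.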